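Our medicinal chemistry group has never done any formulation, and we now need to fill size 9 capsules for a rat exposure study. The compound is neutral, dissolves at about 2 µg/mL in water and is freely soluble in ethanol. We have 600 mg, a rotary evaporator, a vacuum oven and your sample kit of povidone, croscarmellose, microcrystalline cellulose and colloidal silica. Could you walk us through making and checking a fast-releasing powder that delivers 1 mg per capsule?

I'd deposit the drug with povidone onto croscarmellose, then add the cellulose dry. Aim for a 10 mg fill, checking first that it fits your shells.

For a 1 g trial, dissolve 100 mg of compound and 200 mg of povidone in about 3 mL of ethanol. Work this into 400 mg of croscarmellose in a mortar, in portions, letting it evaporate whenever it gets pasty. This avoids losing drug on a flask wall. Vacuum dry overnight at 40 °C, grind gently and pass through a 250 µm sieve. Blend in 290 mg of cellulose and 10 mg of silica.

Assay three samples by HPLC, adjust the fill to give 1 mg, and weigh each capsule, using a size 9 funnel for filling. Store them with desiccant.

Test three capsules against plain compound at 37 °C in 250 mL of buffer with about 0.5% SDS, since water alone won't dissolve the dose. Look for roughly 80% in 15 to 30 minutes, and retest shortly before dosing. Powder diffraction, if available, will reveal crystallisation, though low crystallinity doesn't guarantee fast release.

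If release is slow, sieve finer and add 5% dry croscarmellose, or raise the povidone if the drug has crystallised. Adding the cellulose before drying can either slow or speed release, so compare a small batch with your original and a dry blend before switching. If capsules prove optional, a PEG 400 based gavage solution is simpler.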